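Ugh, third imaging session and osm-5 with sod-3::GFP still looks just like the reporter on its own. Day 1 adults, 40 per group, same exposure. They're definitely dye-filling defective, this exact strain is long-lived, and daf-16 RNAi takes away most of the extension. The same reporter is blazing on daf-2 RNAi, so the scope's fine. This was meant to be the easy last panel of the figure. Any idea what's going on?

My best bet is that sod-3 is the wrong target. Cilia mutants can need daf-16 for longevity without inducing sod-3 or mtl-1, with the signature showing mainly as a fall in DAF-16-repressed genes. That's the pattern in young daf-10 adults, but osm-5 may differ, so check both directions.

Run qPCR on wild type and osm-5 at days 1 and 5, using three or four biological replicates of a few hundred worms, free of progeny. Measure dod-24, dod-17, C32H11.4 and T24B8.5 (repressed) and sodh-1, sod-3, mtl-1 and dod-3 (induced) against cdc-42 and pmp-3, with daf-2 RNAi as your positive control. Score the classes separately. The repressed genes have other regulators, including pathogens and DAF-12, so keep bacteria identical and repeat any hits in daf-16 and daf-12 null backgrounds. If the osm-5 effect shrinks without daf-16, make that your panel. If endogenous sod-3 rises, blame the reporter. Unless your daf-2 control was already in the crossed strain, try it there too, as arrays can silence during crosses.

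Second, activation may be too weak, or in too few tissues, to show, whereas daf-2 RNAi is a very strong stimulus. Bright baseline signal in the head can also swamp a modest intestinal change, so remeasure your existing images, taking anterior and posterior intestine separately. Next time, include worms without the transgene to subtract gut autofluorescence.

Timing is my third suspect, since the difference may build during adulthood. Image days 1, 3 and 5, matching the temperature, bacteria and any FUdR to your lifespans. That matters especially if those were on HT115 and you image on OP50. Put both strains on empty vector and daf-16 RNAi so you can tell whether a small increase depends on DAF-16.

If everything stays flat, look at endogenously tagged DAF-16, since it can accumulate in nuclei in cilia mutants. Score blind within about five minutes of mounting, because sitting on the pad drives it into nuclei.

Should that also be negative, basal DAF-16 activity may be all the extension needs. You can still finish the figure with the flat reporter beside its positive control, and say that longevity is largely daf-16 dependent without detectable sod-3 reporter induction.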